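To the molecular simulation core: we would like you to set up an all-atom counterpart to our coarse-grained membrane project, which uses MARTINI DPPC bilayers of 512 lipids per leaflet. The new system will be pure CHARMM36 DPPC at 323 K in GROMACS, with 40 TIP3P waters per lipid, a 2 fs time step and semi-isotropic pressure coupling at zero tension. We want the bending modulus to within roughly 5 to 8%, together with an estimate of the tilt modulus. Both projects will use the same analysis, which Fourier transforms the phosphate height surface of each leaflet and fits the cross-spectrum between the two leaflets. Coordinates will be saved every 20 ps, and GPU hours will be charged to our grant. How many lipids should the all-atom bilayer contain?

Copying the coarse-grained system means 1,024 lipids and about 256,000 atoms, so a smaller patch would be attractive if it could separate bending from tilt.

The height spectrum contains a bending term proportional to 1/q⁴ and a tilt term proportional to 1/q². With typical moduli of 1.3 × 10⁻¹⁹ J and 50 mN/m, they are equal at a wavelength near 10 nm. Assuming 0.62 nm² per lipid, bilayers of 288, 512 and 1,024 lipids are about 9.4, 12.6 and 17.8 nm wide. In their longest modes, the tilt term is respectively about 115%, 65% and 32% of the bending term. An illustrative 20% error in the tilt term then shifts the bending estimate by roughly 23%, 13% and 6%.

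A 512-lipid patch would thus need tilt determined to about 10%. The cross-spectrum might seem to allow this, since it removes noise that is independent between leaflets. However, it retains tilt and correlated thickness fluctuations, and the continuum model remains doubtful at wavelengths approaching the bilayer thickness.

Even copying the coarse-grained size assumes that the usable range ends at the same wavenumber in both models. A cross-spectrum depends on how well the leaflets move together, and they meet at their tails, which the two force fields represent very differently. If that range shrinks, the box width must grow in inverse proportion to retain the same modes, and the lipid count grows as the square. A modest difference could therefore be expensive.

This argument gives neither the direction nor the size of any difference. Only simulation experiments comparing the two force fields supply those. The leaflets of CHARMM36 DPPC decouple at a wavenumber about a quarter lower than in MARTINI, near 0.8 nm⁻¹, and its long undulations are also much slower. Preserving the coarse-grained fitting range then takes 1,024 divided by 0.75 squared, or about 1,800 lipids. Extra time in a smaller box cannot provide the missing wavelengths.

The bilayer should contain 1,800 lipids, 900 per leaflet, or about 450,000 atoms. A run of at least 700 ns should bring bending near the requested precision, though the basis for that expectation is narrow and tilt will be rougher. The decoupling wavenumber should be fitted freely with both moduli, which will show whether the window is as expected.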